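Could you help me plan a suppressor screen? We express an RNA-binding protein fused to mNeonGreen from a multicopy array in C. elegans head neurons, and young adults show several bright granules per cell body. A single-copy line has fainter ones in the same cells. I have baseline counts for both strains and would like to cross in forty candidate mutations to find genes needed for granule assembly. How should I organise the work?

Before crossing, establish that your protein makes these granules. Although monomeric in vitro, mNeonGreen alone forms largely immobile foci in worm neuronal cell bodies, so you could end up screening for modifiers of tag aggregation. Weaker foci persist at single copy, and switching termini may preserve them too.

Image unfused mNeonGreen with matching promoter, expression, neurons and age. Also rebuild the single-copy fusion with monomeric EYFP (A206K), which alone stays diffuse. Screen with that strain if its granules persist, its own tag-only control lacks them, and a granule marker agrees.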